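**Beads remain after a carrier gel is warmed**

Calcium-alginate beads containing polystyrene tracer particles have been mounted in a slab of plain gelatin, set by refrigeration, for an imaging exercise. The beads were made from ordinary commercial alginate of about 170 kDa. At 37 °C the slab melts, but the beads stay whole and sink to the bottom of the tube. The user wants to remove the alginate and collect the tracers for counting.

Use a normal citrate wash. Long alginate chains can stay trapped when a permanent network, such as photocrosslinked gelatin methacryloyl, encloses them. This gelatin melts, so nothing confines the chains and shortening them is unnecessary.

Pour off the warm gelatin and mix the beads with excess 55 mM sodium citrate at 37 °C for about 20 minutes. Pellet the tracers, discard the supernatant and rinse with warm buffer. Labs have mixed results with alginate removal, so check a drop under the microscope for surviving fragments before counting.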